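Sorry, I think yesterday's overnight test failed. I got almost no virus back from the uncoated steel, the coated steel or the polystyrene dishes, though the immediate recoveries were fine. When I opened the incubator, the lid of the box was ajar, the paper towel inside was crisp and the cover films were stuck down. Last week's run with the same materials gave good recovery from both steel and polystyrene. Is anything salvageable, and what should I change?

It almost certainly dried out. The open lid, crisp towel and stuck films all point that way, and the loss on polystyrene too shows that it wasn't specific to the steel or coating. Your good immediate recoveries mean the stock and assay were working.

The overnight results can't give you a reduction value, because the controls lost their virus as well, so record the run as invalid through drying. The immediate recoveries still count as evidence of recovery efficiency, and last week's run stands. Soaking the stuck films won't rescue the comparison.

I'd repeat with fresh coupons and the same protocol, changing only the humidity control:

- Use a box with a gasket and clip-on lid, and put it where it won't be knocked.
- Add a few millimetres of sterile water or a thick, saturated pad, with the lidded dishes on a rack above it. A single towel holds little reserve.
- Let the closed box reach test temperature before loading, and keep it level and away from the fan. Aim for at least 90% relative humidity, checked with a small logger if you have one.
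- Keep last week's inoculum volume, and check that it spreads under each film without escaping at the edges.
- Use a separate box for any earlier time points, so that the overnight one stays shut.

If coated coupons are scarce, first run a spare bare coupon overnight with medium under a film. Weighing its dish before and after will show any evaporation. At harvest, there should be visible liquid under every film, and the films should lift easily.

If the repeat stays wet but the controls still lose much more than last week's, check the incubator temperature with an independent thermometer and try a fresh virus aliquot and medium. Adding a six-hour set would give you a usable comparison either way. There's no need to apologise, as this is a common mishap and easily fixed.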